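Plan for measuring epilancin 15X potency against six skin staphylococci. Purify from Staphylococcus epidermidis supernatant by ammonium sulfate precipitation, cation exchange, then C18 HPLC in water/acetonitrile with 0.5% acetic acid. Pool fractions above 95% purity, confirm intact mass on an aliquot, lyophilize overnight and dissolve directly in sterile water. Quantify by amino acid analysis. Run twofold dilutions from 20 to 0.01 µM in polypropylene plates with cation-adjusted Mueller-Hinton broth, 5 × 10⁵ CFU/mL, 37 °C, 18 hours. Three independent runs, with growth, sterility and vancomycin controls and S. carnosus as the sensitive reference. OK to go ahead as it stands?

My material comes from S. epidermidis supernatant, so I should consider whether anything else from the producer could supply the activity. Phenol-soluble modulins, including delta-toxin, are the obvious passengers through ammonium sulfate. They differ considerably from this small, strongly cationic lantibiotic in charge and hydrophobicity, however, and I have two separations exploiting those properties. A few percent of a weakly antibacterial contaminant would hardly move an endpoint measured in twofold steps.

The dried product will really be an acetate salt with some bound water. Free acetic acid and acetonitrile should largely leave during overnight lyophilization. Even allowing ten acetates per peptide, my top well would contain only 0.2 mM, far too little to acidify the broth appreciably or inhibit staphylococci near neutral pH. There is no reason for a salt exchange or a separate vehicle series.

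Salt and water would distort a concentration based on weight, but amino acid analysis avoids that. Epilancin's dehydrated residues and thioether bridges will not read as their unmodified precursors after hydrolysis, yet ordinary stable residues such as leucine and phenylalanine remain to give the molar amount. Its lactyl cap does not interfere with that measurement, and the intact mass will already have shown whether I pooled the mature, unoxidized peptide.

Could the assay hide activity? A lysine-rich peptide can stick to surfaces, particularly at the bottom of the series, but polypropylene is already the appropriate plastic. Calcium and magnesium in the adjusted broth may compete for the cell envelope, though that is part of potency in a standard medium and applies to all six isolates. S. carnosus will expose a grossly inactive preparation, while vancomycin checks the assay independently. The roughly two-thousandfold range leaves ample room for differences in susceptibility.

None of these effects looks large enough to compromise the MICs, and three independent runs will show their repeatability. I am confident in the design and will go ahead as written.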